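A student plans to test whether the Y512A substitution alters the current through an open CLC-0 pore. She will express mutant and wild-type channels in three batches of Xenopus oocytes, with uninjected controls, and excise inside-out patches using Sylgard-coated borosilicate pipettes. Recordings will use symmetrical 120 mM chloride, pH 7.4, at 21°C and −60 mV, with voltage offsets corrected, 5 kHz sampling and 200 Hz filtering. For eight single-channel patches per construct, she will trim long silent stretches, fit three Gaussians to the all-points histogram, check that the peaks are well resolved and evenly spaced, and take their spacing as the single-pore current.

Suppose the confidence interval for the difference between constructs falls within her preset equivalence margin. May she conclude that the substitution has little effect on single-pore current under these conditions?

What the peak spacing means depends on the architecture of CLC-0. Each channel has two pores with independent fast gates, plus a slow gate that closes both. Within a burst, the three levels represent zero, one and two open pores, so adjacent spacing is the single-pore current. Trimming long silences mostly removes slow-gate closures, changing the weight of the zero peak without moving the others.

The main way she could obtain tidy histograms and a wrong answer is through gating too rapid for the filter. A 200 Hz filter has a rise time of roughly 2 milliseconds, whereas ordinary fast-gate events at this voltage last roughly ten milliseconds or more. If the mutation shortened them toward the filter limit, the peaks would smear and fail her resolution check. Much faster flicker could leave sharp, evenly spaced peaks at a reduced amplitude. To produce false equivalence, however, that reduction would have to be almost exactly offset by an increase in the true open current. That is conceivable for a residue beside the central chloride site, but it requires a coincidence that nothing here suggests.

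Mistaken channel identity is another possibility, since oocytes have their own chloride channels. Uninjected controls help, and endogenous channels are unlikely to reproduce three-level bursts with shared long closures and wild-type spacing across eight patches. A mutant whose fast gates stayed open would fail to give three resolved peaks, so it would not pass unnoticed. With symmetrical chloride and corrected offsets, both constructs experience the same driving force, and a residual error of a millivolt would change the current by only about two percent.

Yes, she may conclude that Y512A has little effect on single-pore current, as defined by her margin and under these recording conditions. I am fairly confident in that reading, because the remaining risk requires two effects to cancel closely. She should go ahead as planned.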